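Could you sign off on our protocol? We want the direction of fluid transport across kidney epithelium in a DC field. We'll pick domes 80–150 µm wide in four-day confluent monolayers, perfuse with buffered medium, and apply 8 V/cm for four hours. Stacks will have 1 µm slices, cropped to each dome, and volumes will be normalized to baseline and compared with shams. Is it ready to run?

You'll be stimulating an entire tissue while watching only small blisters within it. Whenever a treatment can shift the material around a fluid pocket, the pocket's size reflects that disturbance as well as any pumping. Shams can't separate the two, because both effects vanish with the treatment.

Outside your crop, the monolayer will be migrating along the field, which probably compromises each dome's rim. Expect deflation, which you would read as pumping out of the basal compartment. That would give you the wrong sign, since domes swell when the sheet is held still. The evidence is narrow, but the field seems to move fluid into lumens regardless of which cell surface faces them.

Before running, find the dose of the PI3K inhibitor LY294002 that brings flat monolayers to a standstill at 8 V/cm. Try about 25 µM, and don't round up for safety, as 50 µM can reverse the movement. Take out any silicone stencils, pretreat for an hour and perfuse at the same concentration. Run field and sham both with and without drug.

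Then widen your frames and image at least every ten minutes, because stalling can be patchy. Choose a speed limit from the shams without looking at volumes, apply it to every group, and infer transport only from domes whose neighbours stay below it.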